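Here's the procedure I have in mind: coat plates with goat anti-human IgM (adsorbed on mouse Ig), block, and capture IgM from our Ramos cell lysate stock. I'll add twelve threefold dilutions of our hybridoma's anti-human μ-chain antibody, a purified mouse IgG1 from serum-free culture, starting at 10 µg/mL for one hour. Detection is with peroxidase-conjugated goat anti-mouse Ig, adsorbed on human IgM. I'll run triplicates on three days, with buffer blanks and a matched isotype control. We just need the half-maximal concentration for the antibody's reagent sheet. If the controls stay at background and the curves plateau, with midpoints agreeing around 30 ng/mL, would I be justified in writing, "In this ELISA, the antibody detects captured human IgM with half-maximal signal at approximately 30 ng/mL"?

The proposed sentence makes two claims: that the signal reflects detection of captured IgM, and that it is half-maximal near 30 ng/mL under these conditions.

On the first, the main concern in a sandwich assay is a bridge that bypasses the intended interaction. The coating antibody might bind the mouse antibody, or the conjugate might bind human IgM, but each has been adsorbed against the relevant immunoglobulin. Both are also goat reagents, so the conjugate should ignore the coat. Ramos lysate brings other cellular material, but capture and washing enrich for IgM, and any remaining Fc binding, general IgG1 stickiness or peroxidase activity would raise the matched isotype control. With that control at background, binding of this anti-μ antibody to its known target is the well-supported reading.

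The concentration axis could mislead if much of the measured protein were something other than the antibody. Purification from serum-free culture removes the obvious source of that error, co-purified bovine IgG. The range is also suitable. Twelve threefold dilutions run from 10 µg/mL to about 0.06 ng/mL, placing 30 ng/mL between the sixth and seventh points, with ample coverage of both ends. Plateaus and agreement across three days would support an approximate midpoint.

The more substantial question is what sets that midpoint. At 30 ng/mL, IgG is about 0.2 nM, where depletion by the captured antigen could matter. One hour may not reach equilibrium, bivalent binding to repeated μ chains can add avidity, and colour development can influence the upper plateau. Ramos lysate also contains cellular forms of IgM that differ from serum pentamers. These points would undermine a claim about intrinsic affinity or performance with every IgM preparation. The sentence, however, specifies this ELISA and refers to signal, so they are part of the conditions under which the value is defined. Every dilution meets the same captured material and the same detection system.

If the results come out as described, the statement is justified. I would run the procedure as planned and put the sentence on the reagent sheet as written.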